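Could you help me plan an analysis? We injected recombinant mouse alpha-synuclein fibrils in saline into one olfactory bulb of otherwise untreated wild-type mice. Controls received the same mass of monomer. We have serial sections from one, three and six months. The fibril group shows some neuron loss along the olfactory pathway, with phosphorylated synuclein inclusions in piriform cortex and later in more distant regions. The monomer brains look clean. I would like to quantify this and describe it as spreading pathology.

That description is reasonable, and the standard analysis will serve you well.

Neuron loss alongside downstream staining is a concern when the protein is expressed from an AAV. Dying terminals may then release vector, so that target cells make the protein from the transgene, and a harmless control cannot reveal this. You injected purified protein into mice that received nothing else. There is no vector to escape, so you need no reporter co-injection or search for vector genomes.

Work through the sections in this order.

1. Confirm each injection site, and exclude misplaced injections by a rule set before scoring.

2. Outline regions from an atlas. Include areas directly connected to the bulb, areas further along the circuit, and nearby areas with little connection to it.

3. Stain evenly spaced sections for phosphorylated synuclein and a neuronal marker, mixing groups and time points in every batch.

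4. With the slides coded, calculate each region's burden as 100 times the number of neurons with inclusions divided by the number of neurons counted. Score neurites separately.

5. Confirm that the deposits are aggregates with a second test, such as thioflavin S staining or resistance to proteinase K.

6. Estimate survival as 100 times the injected-side neuron count divided by the opposite-side count. Compare with monomer animals too, since pathology can reach both sides. This matters because inclusion counts can fall when affected cells die.

7. Compare fibrils with monomer across regions and times, treating each mouse as one replicate.

If inclusions appear in progressively more distant connected regions and remain absent after monomer, report that fibril-seeded pathology spread through the olfactory network. Present the neuron loss beside that result.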